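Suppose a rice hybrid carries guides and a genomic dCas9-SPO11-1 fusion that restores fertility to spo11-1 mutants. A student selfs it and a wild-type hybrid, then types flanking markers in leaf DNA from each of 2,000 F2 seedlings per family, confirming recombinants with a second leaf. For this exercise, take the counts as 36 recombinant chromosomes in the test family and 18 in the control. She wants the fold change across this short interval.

Question 1. What would a hasty calculation get wrong?

It might subtract a background borrowed from pollen assays and inflate the effect. In digital PCR on pollen nuclei, false recombinants can be as common as real ones, so mixed parental pollen must be run and its rate subtracted. Here, each recombinant is a seedling confirmed from fresh tissue. Partition miscalls cannot contribute, and the ordinary ratio is right.

Question 2. What is the estimate?

Each plant represents two meioses, giving rates of 36/4,000 and 18/4,000, or 0.90% and 0.45%. The ratio is 2.0. Its natural logarithm has a standard error of about √(1/36 + 1/18) = 0.29, so the 95% interval runs from roughly 1.1 to 3.5.

Question 3. How far does the conclusion extend?

It supports an increase in this line at this locus. Targeted stimulation has an uneven record across laboratories, so she should check it in descendants that remain heterozygous across the interval, including siblings that inherited the fusion without the guides.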